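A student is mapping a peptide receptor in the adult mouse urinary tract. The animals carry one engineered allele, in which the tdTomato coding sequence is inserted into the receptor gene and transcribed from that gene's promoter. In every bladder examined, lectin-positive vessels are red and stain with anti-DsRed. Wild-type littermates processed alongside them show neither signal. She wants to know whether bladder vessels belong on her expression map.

A map that hastily dropped these vessels as reporter background would lose a well-supported site of expression. To see why, follow how the protein gets made.

In a Flp cross with Ai65F, red cells have three sources: current Flp activity, past Flp activity, and expression from the reporter's own promoter without Flp. The third can label bladder, tracheal and gut vessels, which is why that cross needs reporter-only controls for each organ.

Here, tdTomato is transcribed from the receptor gene itself. There is no separate promoter behind a stop cassette, so the third source disappears. There is no permanent recombination, so lineage history disappears too. What remains is transcription of the locus, recent enough for the protein to persist. The wild-type littermates account for autofluorescence and nonspecific staining.

She should therefore read the images in the usual way. She can score tdTomato among lectin-positive vessels in each mouse and enter bladder vessels as a site of reporter expression from the receptor locus. Weakly expressing cells may still fall below detection.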